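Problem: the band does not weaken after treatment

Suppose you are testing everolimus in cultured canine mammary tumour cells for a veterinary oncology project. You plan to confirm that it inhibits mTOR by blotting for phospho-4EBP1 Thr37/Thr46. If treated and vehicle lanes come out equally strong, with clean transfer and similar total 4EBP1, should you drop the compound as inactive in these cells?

**Possible cause.** The antibody reports singly and doubly phosphorylated protein together. High-dose rapamycin pushes these in opposite directions in human gastric carcinoma cells, with the single form rising and the double form falling. With everolimus in dog cells, a similar split that cancels within the band is one candidate explanation.

**First action.** Probe the existing lysates for 4EBP1 pSer65/pThr70, RPS6 pSer235/pSer236 and the corresponding total proteins. This tests drug action independently of the ambiguous band. Should nothing decrease, examine the drug stock and dosing before considering resistance.

**Resolving the band.** Passage cells six times in light or Lys+8/Arg+10 medium. Give the heavy cells everolimus and the light cells vehicle. Lyse in 9 M urea with phosphatase inhibitors, pool equal protein, reduce, alkylate, dilute and digest with trypsin. Desalt, capture on beads carrying the Thr37/Thr46 antibody, and analyse by linear-mode MALDI. Each form appears as its own isotope pair, whose heavy/light ratio gives its response.

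**Decision.** Expect working everolimus to reduce phosphorylation in the added blots. When it does, keep the compound in the project.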